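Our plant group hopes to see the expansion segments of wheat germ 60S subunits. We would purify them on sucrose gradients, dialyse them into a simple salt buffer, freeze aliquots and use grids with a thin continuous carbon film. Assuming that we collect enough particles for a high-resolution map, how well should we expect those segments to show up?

Most people would dialyse as you propose, to maximize contrast. However, frozen human 60S prepared with little sucrose can clump and lose outer rRNA order, even on carbon with a core near 2 Å. The evidence is limited to HeLa subunits, so treat this as a risk for wheat. Expect segments weaker than the core regardless, but compare both preparations from one pool before calling that flexibility. Since the stage needing sucrose is unknown, keep it in your stock, starting from the human level of about 12%, and include a grid at about 1% in your first screen.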